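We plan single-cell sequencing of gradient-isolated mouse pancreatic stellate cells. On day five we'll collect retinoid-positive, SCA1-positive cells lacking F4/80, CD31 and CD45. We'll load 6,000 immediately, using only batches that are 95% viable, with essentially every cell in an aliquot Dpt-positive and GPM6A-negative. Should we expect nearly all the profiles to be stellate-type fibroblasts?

Dying cells are the usual fear, but 95% viability is comfortable.

Whenever markers define a population, I ask who else qualifies. In stool from short bowel patients, several genes taken to signal a bile acid pathway turn up without its products, probably because other bacteria carry similar genes. Likewise, a stellate preparation can pass retinoid, FABP4, EPCAM and CD45 checks while being about one-third mesothelial.

That mistake requires that nothing in the procedure tells the two populations apart. Your SCA1 gate selects the fibroblasts, and your aliquot confirms their identity independently, since Dpt marks fibroblasts and GPM6A marks mesothelium. You are also testing at the stage you'll sequence. So yes, expect stellate-type fibroblasts to account for nearly all the profiles. Load your 6,000 cells and cluster them as usual.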